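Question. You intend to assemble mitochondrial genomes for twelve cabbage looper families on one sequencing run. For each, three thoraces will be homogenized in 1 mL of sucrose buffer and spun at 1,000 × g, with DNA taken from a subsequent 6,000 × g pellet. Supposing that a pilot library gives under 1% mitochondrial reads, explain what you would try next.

Model answer. The only evidence that this pellet is mitochondrial is its place in the spin sequence. When different materials agree on the single property examined, the mixture tends to pass for whichever was expected. Drug chemists meet this when an unfamiliar crystal form shares a spectral band with the noncrystalline drug, and only fuller spectra or a test for crystalline order exposes it.

Here the shared property is sedimentation, and the overlooked material is nuclear. Using more moths would collect more of both components, while deeper sequencing would mostly buy unwanted reads.

In moth thorax, substantial nuclear DNA remains suspended after 1,000 × g, possibly in small or broken nuclei. The 6,000 × g pellet is no richer in mitochondrial DNA than the starting tissue, so I would turn to the liquid above it.

I would divide cleared homogenate among spins at 2,000, 4,000, 6,000 and 8,000 × g, then spin each supernatant at 13,000 × g, always for 10 minutes at 4 °C. After qPCR for a mitochondrial and a single-copy nuclear gene, I would choose the force giving the best final ratio with adequate DNA, probably 6,000 × g, and repeat the pilot using the corresponding 13,000 × g pellet.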